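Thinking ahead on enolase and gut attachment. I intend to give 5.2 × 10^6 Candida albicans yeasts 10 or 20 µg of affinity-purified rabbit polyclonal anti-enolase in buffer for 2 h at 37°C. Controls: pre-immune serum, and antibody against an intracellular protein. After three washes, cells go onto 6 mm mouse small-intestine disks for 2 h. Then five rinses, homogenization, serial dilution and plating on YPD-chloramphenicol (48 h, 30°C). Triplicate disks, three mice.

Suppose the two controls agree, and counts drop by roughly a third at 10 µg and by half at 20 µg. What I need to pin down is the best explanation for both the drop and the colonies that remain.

A colony here represents something that stayed on the tissue and then grew, so I first wonder whether the antibody could simply be killing yeasts. It would need to kill about half of them in two hours. But this is purified antibody in buffer, without complement or phagocytes, and the enolase needed for glycolysis lies behind the wall and membrane. Directly antifungal antibodies exist, but killing on that scale seems unlikely, and mildly slowed cells would still form colonies after 48 hours on YPD.

Next I consider clumping, because a polyclonal antibody can bridge cells and a clump yields one colony. The controls would not reproduce that. To explain the whole drop, the average colony-forming unit would have to contain twice as many cells even after homogenization and serial dilution. Those steps tend to disperse loose aggregates, and 20 µg supplies roughly ten million IgG molecules per yeast, a likely excess that favours coating over bridging. I would expect a minor contribution at most. Plating the washed inoculum after the same homogenization would check both possibilities cheaply.

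That leaves the enolase that Candida displays on its wall, where it can bind host proteins and is accessible to antibody. Washing removes free antibody before the yeasts meet the tissue, while the agreeing controls and graded response argue against a general immunoglobulin effect.

My best explanation for the drop is therefore that antibody masks surface enolase and reduces attachment to the intestine. The remaining colonies are most likely viable yeasts attached through other adhesins, such as the Als proteins, with some contribution from unblocked enolase and cells retained in mucus or between villi. Because inhibition is still increasing at 20 µg, I would conclude that enolase contributes substantially to attachment without assigning it exactly half.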